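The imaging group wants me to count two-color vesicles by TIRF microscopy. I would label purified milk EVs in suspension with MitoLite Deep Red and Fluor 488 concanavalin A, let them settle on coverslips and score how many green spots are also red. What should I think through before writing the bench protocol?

Order of addition is my main concern. In nanoparticle tracking of JAr and follicular fluid EVs, mixing in these two dyes simultaneously removes nearly all the MitoLite signal, while giving MitoLite a head start keeps around two thirds or more of each label's positives. The effect is unproven for milk EVs under a microscope, but I could easily mistake it for a lack of overlap. I'll titrate each dye alone, incubate with MitoLite before adding the lectin, and compare spot counts in each color with matched single stains before scoring overlap.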